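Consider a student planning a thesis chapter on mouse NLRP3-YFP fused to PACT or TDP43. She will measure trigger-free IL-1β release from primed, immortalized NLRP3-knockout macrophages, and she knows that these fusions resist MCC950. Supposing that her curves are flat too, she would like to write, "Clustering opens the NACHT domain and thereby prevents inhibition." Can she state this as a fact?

She can state the resistance as a fact, but its cause only as likely. MCC950 holds NACHT closed, and clustering probably loosens that conformation. However, the drug might still bind while crowding allows the few drug-free molecules to assemble. Both mechanisms would give a flat IL-1β curve, so her assay cannot distinguish them.

Her practical course is the same under either explanation. Oridonin, CY-09, RRx-001 and the indirectly acting G5 all suppress these fusions. She can, for example, add 0.5–2.5 µM oridonin 30 minutes before LPS and inducer, then compare release with vehicle about 11 hours later, using doses that spare a trimerized pyrin domain. Sensitive R258W cells will confirm that her drugs are active.

Resistance also does not establish that NACHT is bypassed. That question requires a Walker A mutant of each fusion, whose loss of activity at similar expression would show continued dependence on NACHT.

For the flat curves she expects, she should write, "The fusions resisted MCC950, probably because clustering loosens the closed NACHT conformation."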